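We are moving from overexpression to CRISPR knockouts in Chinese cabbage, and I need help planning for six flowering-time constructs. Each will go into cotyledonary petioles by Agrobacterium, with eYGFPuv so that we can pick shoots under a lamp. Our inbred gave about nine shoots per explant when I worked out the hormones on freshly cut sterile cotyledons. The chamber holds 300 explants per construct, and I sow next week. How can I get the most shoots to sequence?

Your best opportunity comes at sowing. Germinate the sterilised seed on medium containing 50 µM tenoxicam, which dampens plant immunity, and leave it out of every later medium. Expect roughly a third more shoots after infection. Adding it with the bacteria or during shoot induction is unlikely to help.

Do not budget on nine shoots, because infection can remove about half. It also raises the NAA optimum, so first compare your current NAA and several higher levels on inoculated explants, keeping cytokinin fixed.

For each construct, proceed as follows.

1. Dip petioles from treated seedlings for two seconds at an OD600 of 0.2.
2. Co-cultivate for three dark days at 23 °C.
3. Transfer to medium with cytokinin, the retuned NAA, silver nitrate and an antibiotic against Agrobacterium, at 25 °C with 14 hours of light. Omit kanamycin and hygromycin.
4. At 25–30 days, pick shoots that fluoresce under 365 nm light, recording their source explants.

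The evidence is limited and concerns total shoots, so include solvent-only seedlings before assuming you will gain independent edits.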